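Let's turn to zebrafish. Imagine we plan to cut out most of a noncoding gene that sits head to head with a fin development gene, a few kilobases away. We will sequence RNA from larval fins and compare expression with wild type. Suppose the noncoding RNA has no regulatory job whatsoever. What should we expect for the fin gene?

Most of you will say no change. Yet its count could rise anyway, because a deletion can make new transcripts. We know this from mouse embryos missing two Hotair exons. There, a normally short RNA on the opposite strand runs all the way to Hoxc11, the head-to-head neighbor. Probably its stop signal was removed while its unannotated promoter survived.

Whether our fish does likewise is something to check, and a count table won't show it. So take siblings of the same stage, dissect them identically, and make stranded libraries. Deplete ribosomal RNA, since polyA selection can miss extensions. Plot uniquely mapped reads, one strand at a time, through both flanking genes. Does any wild-type RNA, however faint, start outside our cut and end inside it? Follow that RNA in the mutant.

If sensitive coverage shows nothing extending, readthrough is unlikely. If the signal continues into the fin gene, confirm the connection by strand-specific RT-PCR. You then have a candidate cause for any rise, and you report that rise as something this allele does.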